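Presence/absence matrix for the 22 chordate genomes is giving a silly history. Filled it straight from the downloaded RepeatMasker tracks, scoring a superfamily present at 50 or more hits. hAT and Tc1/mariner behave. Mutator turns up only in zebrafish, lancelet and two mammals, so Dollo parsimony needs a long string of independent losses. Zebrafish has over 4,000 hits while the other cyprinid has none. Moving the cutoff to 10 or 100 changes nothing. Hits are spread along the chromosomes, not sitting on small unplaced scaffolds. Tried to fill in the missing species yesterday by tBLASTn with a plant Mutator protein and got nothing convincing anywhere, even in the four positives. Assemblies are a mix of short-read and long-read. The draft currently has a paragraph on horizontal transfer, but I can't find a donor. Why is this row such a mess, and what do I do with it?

Most likely your four positives are library mislabels. RepeatMasker copies its labels from the library, so a few wrong consensuses can give thousands of hits, and changing the cutoff can't fix that. Mutator labels in zebrafish, mammals and lancelet are doubtful because they lack good transposase support, though releases change, so check yours. Your tBLASTn fits this, but the plant query may also be too distant.

First, spend ten minutes on the track metadata and the repeat names behind the counts. Different library versions and species settings could explain the other cyprinid's zero. Mutator can appear as MuDR, MULE or MULE-MuDR, so your parser may also be missing a label. The chromosomal spread argues against contamination, and short-read assemblies lose copies but rarely erase a whole superfamily.

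Translate each family's consensus in six frames and compare it with trusted MULE, hAT and P transposases, excluding the chordate Mutator entries so they can't confirm themselves. Check that the DDE residues and surrounding blocks align with those of MULEs. Terminal inverted repeats and 8 to 11 bp target site duplications are only supporting evidence. Families without a recognisable transposase stay unconfirmed unless their termini and duplications link them to a validated family.

Then search all 22 assemblies the same way, using one transposase per MULE clade in tBLASTn at an E-value of 1e-5. Confirm that a known carrier such as Aedes aegypti comes up first, with its own elements withheld from the queries. Search the hits back against TE and host proteins to exclude domesticated genes, and validate them as above.

For the final matrix, run RepeatModeler2 on each genome and remask everything with one pooled library, checking its Mutator labels too, since they can inherit the error. Rescore every row, because hAT and Tc1/mariner may just be abundant enough to hide uneven library coverage. If that's too much work, score from uniform protein searches and call the zeros "not detected".

If no Mutator family passes, write "none confirmed", footnote the raw counts and leave the row out of the Dollo analysis. That doesn't prove absence, since old or nonautonomous elements can lose the domain.

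Take the horizontal transfer paragraph out for now. Patchiness that survives could still be ordinary loss, which is common for DNA transposons. You don't need a donor to argue transfer, but you do need elements unexpectedly similar between distant hosts, ideally backed by a conflicting transposase tree.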